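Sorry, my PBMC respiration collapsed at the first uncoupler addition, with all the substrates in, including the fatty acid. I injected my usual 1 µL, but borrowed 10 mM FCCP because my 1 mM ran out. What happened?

You almost certainly overdosed the FCCP. The borrowed stock was ten times stronger, so in a 2 mL chamber your 1 µL gave 5 µM instead of 0.5 µM, or ten titration steps at once. FCCP stimulates respiration over a narrow range and inhibits it beyond that, partly because collapsing the proton gradient impairs substrate uptake. There's no need to suspect the fatty acid.

For the next run, I'd do the following:

- Dilute the stock to 1 mM by adding 10 µL to 90 µL of the same solvent, usually absolute ethanol. That is much more reliable than injecting 0.1 µL. Store small, tightly capped aliquots in the dark at −20 °C.
- Clean the chamber and stopper, because FCCP sticks to surfaces. Rinse with water, do three five-minute washes in 70% ethanol, soak for at least 15 minutes in absolute ethanol, and rinse well with water. Flush the syringe with ethanol too.
- Titrate fresh cells in your usual 1 µL steps, waiting for a plateau each time. Use half steps near the peak, stop when an addition gives no further rise, and take the highest stable rate as your maximum.

A normal stepwise rise will confirm the diagnosis. If respiration still falls at the first addition, try 0.1 to 0.25 µM steps, since the borrowed FCCP may be more potent than your old stock. If even that fails, inject solvent alone from the same syringe. A drop then points to rotenone or antimycin contamination, so switch to a clean syringe and fresh solvent.

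You can't reliably rescue the overdosed sample, but the readings before FCCP are still usable. Discard maximal capacity, any ratios based on it, and the later uncoupled states. If the run is still going, add rotenone and antimycin A as usual to get the residual rate for correcting those earlier readings.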